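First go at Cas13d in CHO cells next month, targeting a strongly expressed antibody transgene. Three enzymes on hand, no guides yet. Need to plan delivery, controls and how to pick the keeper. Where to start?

Start with a small transient comparison of all three enzymes in your producer line, designed to measure collateral damage as well as knockdown. Abundant targets can drive Cas13d to cut bystander RNA, so a falling titer could simply mean sick cells.

Design four to six spacers of about 23 nucleotides with TIGER or cas13design, using the actual transgene sequence, since it is probably codon optimized. Check them against the Chinese hamster transcriptome and pair them with each enzyme's own direct repeat. I'd target heavy chain first, because losing light chain can leave heavy chain accumulating in the ER.

Use matched plasmids carrying the enzyme, a fluorescent marker and a U6 guide. For suspension CHO, start with 2 to 5 µg per million cells on your electroporator's CHO program. Lipid is fine for adherent cells, at about 500 ng per well of a 24-well plate. Optimize with GFP while cloning, and sort if delivery is below about 70%, since untransfected cells mask knockdown.

Include mock cells, two non-targeting guides per enzyme, and targeting guides in parental CHO to reveal toxicity that doesn't depend on the target. An siRNA against the same chain shows what knockdown alone does.

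At 48 and 72 hours, measure both chains by RT-qPCR, viable cell counts and marker brightness in unsorted cells. The marker reports collateral damage: for each enzyme, divide its background-subtracted signal with the targeting guide by that with non-targeting guides. Change the medium at 48 hours and measure secretion per cell over the next day, so earlier antibody doesn't hide the effect.

The keeper is the enzyme that reaches the knockdown you need, say 80%, with two guides while preserving growth and keeping that marker ratio nearest one at comparable knockdown across three transfections. Don't rank or reject different orthologs by rRNA fragments on a Bioanalyzer, since one can leave rRNA intact yet disturb far more genes than one that nicks it. The marker may not tell the whole story in CHO, so confirm your choice by RNA-seq with spike-ins added per cell. If all three cause damage, try a lower dose or inducible expression, then fall back on shRNA or CRISPRi.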